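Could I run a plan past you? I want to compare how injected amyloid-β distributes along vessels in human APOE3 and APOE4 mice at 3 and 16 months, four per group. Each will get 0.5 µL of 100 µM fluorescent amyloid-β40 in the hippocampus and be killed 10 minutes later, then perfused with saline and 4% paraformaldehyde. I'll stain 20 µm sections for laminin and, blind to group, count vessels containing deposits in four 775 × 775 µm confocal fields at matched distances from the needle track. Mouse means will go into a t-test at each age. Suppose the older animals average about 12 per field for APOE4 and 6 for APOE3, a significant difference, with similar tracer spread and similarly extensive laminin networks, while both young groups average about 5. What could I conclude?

Your design borrows from drainage experiments with inert tracers such as dextran, which rely on the marker staying soluble and following the fluid. Amyloid-β40 at 100 µM can aggregate and bind basement membrane, so a deposit could reflect either slow transport or a stickier wall. That could account for the whole difference, and it would matter if you claimed a drainage rate. Since you are asking where amyloid-β itself ends up, though, its stickiness is part of the biology you want.

Counting per field also assumes that each field offers a similar number of vessels. To explain 12 against 6, the older APOE4 mice would need about twice the vascular density, which your similarly extensive laminin networks make very unlikely. Unequal delivery is a similarly weak explanation, given comparable tracer spread and matched distances from the track.

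You could conclude that, at 16 months, APOE4 mice have about twice as many hippocampal vessels bearing deposits of injected amyloid-β40 as APOE3 mice ten minutes after injection, with no evident difference at 3 months. The pattern suggests that vascular retention increases with age in APOE4 mice, and a genotype-by-age interaction on the mouse means would test that directly. It is consistent with impaired perivascular drainage, although separating slower transport from greater binding or aggregation would take a time course with a co-injected inert tracer.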